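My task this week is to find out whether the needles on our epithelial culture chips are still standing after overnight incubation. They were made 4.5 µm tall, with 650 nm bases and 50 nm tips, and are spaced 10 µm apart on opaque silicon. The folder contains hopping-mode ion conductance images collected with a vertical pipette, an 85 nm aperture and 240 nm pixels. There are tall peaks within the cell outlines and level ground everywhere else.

I cannot conclude that the uncovered needles are gone until I know that the pipette could detect them. Tip convolution would predict fat, full-height peaks, but it assumes that every surface stops the approach. A wall running almost parallel to the pipette blocks so little current that the setpoint may be reached only at the substrate. Covered needles probably show because membrane widens them.

First, I check the geometry. The wall angle is arctan[(base width − tip width)/(2H)], where H is height. That gives arctan(600/9000), or 3.8° from vertical. The apex is narrower than the aperture and about a fifth of a pixel, so I should expect level ground even with intact needles. Finer pixels would help me hit apexes but would do nothing for the walls.

Second, I make the change that matters most, tilting both pipette and hopping axis to θ = 33° above the substrate. The aperture will then face the walls. This should also leave room for a water-immersion objective to find cells on the opaque chip.

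Third, I set the clearance. Isolated needles need hops exceeding H/sin θ, about 8.3 µm, so I will start at 10 µm and allow more for taller cells. Shadows will extend H/tan θ, about 6.9 µm, and I will rotate the sample to see hidden faces.

Fourth, I convert the data, expecting raw needles to resemble steps. I correct the slope and rotate into substrate coordinates. With w pointing back along the pipette and u perpendicular and upward, height is w sin θ + u cos θ.

Fifth, I compare spacing and shape with electron microscopy and measure noise on a calibration grid at 33°, allowing for it to be perhaps twice the vertical value.

The evidence for this disappearance is sparse, with no known critical angle, and sideways contact has not been excluded. I will therefore test my aperture, setpoint and pixel size on a known array and inspect it for damage afterward. If that array shows clearly, I can start interpreting empty, unshadowed sites as missing needles.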